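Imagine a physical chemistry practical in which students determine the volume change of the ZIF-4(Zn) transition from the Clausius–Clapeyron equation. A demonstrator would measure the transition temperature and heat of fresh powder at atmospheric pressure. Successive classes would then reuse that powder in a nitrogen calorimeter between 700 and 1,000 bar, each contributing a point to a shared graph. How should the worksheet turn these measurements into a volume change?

The relation ΔV = ΔS(dT/dp) assumes one material. Nitrogen runs lastingly remove most of the signal and add about 50 K, probably through retained gas. A slope anchored on fresh powder therefore gains roughly 50 K/Δp. Even the recovered ambient point lies low, so fit only pressurized points.

Only the active fraction f contributes heat, giving ΔV = (ΔS/f)(dT/dp) per active mass. Diffraction supplies f = 1 − dense fraction − nontransforming framework fraction; overlooked inactive material makes ΔS/f a lower bound. Have students repeat ambient calorimetry and diffraction afterward and use the exposed powder's ΔS.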